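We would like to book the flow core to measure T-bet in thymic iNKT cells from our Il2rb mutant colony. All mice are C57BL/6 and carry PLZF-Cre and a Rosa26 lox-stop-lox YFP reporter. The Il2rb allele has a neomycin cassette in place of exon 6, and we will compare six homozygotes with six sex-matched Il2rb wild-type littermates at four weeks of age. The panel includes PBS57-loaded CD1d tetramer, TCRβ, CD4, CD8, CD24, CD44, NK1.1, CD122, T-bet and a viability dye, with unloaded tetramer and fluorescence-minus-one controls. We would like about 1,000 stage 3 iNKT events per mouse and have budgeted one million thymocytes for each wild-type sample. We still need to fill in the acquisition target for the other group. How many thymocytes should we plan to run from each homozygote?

Getting 1,000 stage 3 events from one million thymocytes assumes a frequency of 0.1%, which is plausible, though not generous, for wild-type mice at four weeks. Stage 3 cells depend heavily on IL-15 signalling through CD122, so I expect far fewer in homozygotes. A tenfold to twentyfold fall, as a planning guess, would suggest running ten to twenty million cells.

That scaling holds if the rest of the thymus stays normal, as it might with a deletion confined to the PLZF lineage. But a neomycin cassette replacing exon 6 is a germline disruption, and the Cre here only switches on YFP. These mice lack CD122 everywhere, including in regulatory T cells, and by four weeks they may already have autoimmune disease and a shrinking thymus.

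This matters because the acquisition target depends on frequency. Stress and inflammation preferentially remove double-positive thymocytes, which normally make up most of the organ. Their loss could raise the share of surviving iNKT cells severalfold even while the absolute number falls. A sick homozygote might therefore need fewer events than a healthier one, while also having far fewer cells to offer. The CD4 and CD8 stains will show which situation applies, but I cannot predict it for each mouse.

I am less worried about false events, since the unloaded tetramer, viability dye and CD24 gate should expose or remove most background. NK1.1 is also a valid marker on C57BL/6, so a nearly empty stage 3 gate would probably be real. I am confident that absolute numbers will be low, but quite unsure of the frequency, and some mice may not yield 1,000 events from the entire thymus.

I would enter a provisional ceiling of twenty million live thymocytes per homozygote, stopping earlier at 1,000 stage 3 events or when the sample runs out. Before fixing the booking, I would run one or two four-week-old homozygotes with this panel and replace that ceiling with 1,000 divided by the lower stage 3 fraction observed. I would also count total cells from every thymus, so that enrichment in a shrunken organ is not mistaken for preserved iNKT development.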